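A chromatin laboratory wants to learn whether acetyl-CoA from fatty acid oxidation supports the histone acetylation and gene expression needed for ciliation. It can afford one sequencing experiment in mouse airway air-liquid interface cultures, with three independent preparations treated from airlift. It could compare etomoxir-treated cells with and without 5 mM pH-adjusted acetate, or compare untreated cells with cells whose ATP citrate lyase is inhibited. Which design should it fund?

The first design tries to undo one perturbation with another, and works only if the cells can develop normally under the second. When both arrest development, the samples look alike whether or not the missing material has been restored. Here both sets of libraries could describe undifferentiated cells, and the budget would buy an apparent demonstration that ciliary genes ignore acetyl-CoA supply.

This is a practical possibility, because 5 mM acetate or citrate can block airway differentiation unaided, even with pH controlled. The cause may be feedback on fatty acid oxidation, and how widely the effect holds is uncertain. Any use of acetate should begin with an inexpensive check of day 5 markers in cultures given only the supplement, ahead of metabolite assays or sequencing.

The second design is the better investment, since it restricts cytosolic acetyl-CoA without a supplement, although it leaves the mitochondrial pool untested, and showing that the acetyl-CoA comes from fatty acids would need a separate test, such as tracing labelled palmitate into histone acetyl groups. Pilot it alongside separate inhibition of the citrate carrier SLC25A1, scoring cell health and ciliation at about day 10. Blocking this route can reduce ciliation, but not every laboratory finds that it does. Confirm that histone acetylation falls, because ACSS2 can compensate using acetate, and if cilia persist, try knockdown of either target or the lyase inhibitor BMS-303141 before accepting the result.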